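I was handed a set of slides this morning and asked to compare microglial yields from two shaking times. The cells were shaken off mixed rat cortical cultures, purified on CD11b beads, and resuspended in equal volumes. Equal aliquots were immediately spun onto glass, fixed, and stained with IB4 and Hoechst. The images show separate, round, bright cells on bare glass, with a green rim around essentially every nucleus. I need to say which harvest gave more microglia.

My first thought is whether this stain could leave any microglia out. That can happen in intact mixed cultures, where ramified cells may bind too little IB4 to show against the astrocyte sheet. If I were counting the original cultures, I would base the total on Iba1 or CD11b.

These cells, though, were purified and fixed straight from suspension. They are round, and there is no astrocyte layer beneath them. Essentially every nucleus already belongs to a bright cell, so I have no pool of unlabeled cells in which microglia could be hiding. The bead selection also supports their identity. An ordinary lectin count will do.

I will sample random fields across each deposit with one exposure and one threshold, and count IB4-positive cells that contain a nucleus. Mean density multiplied by deposit area gives me cells per slide. Because the suspension volumes and aliquots were equal, I can compare those numbers directly and report which shaking time gave the larger yield.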